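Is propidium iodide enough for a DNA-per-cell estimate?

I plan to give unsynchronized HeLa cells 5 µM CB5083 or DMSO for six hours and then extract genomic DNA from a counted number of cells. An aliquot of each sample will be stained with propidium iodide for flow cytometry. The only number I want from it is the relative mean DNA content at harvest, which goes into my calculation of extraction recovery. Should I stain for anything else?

No, propidium iodide will do. Extra labeling matters when someone takes a normal histogram after this treatment as proof of normal cycling, for instance to blame retained CDC45 on failed unloading. CB5083 lowers DNA synthesis and greatly delays S phase without visibly changing that histogram, so they would need to label with EdU before dosing and follow the cells' advance against vehicle.

Your recovery calculation depends only on how much DNA the cells hold when collected, which the stain measures directly. Stain equal cell numbers identically, gate singlets, and use the treated-to-DMSO ratio of mean signals.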